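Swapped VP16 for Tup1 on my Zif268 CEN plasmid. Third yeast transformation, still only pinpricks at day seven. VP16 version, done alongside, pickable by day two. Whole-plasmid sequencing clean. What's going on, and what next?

The Tup1 fusion is almost certainly toxic, and I'd rebuild it on TetR. The VP16 control clears your cells, plates and protocol, the sequence is right, and pinpricks suggest that cells take up the plasmid and then barely grow. I wouldn't transform it unchanged a fourth time.

There are two possible mechanisms:

- The likelier is off-target repression. Zif268 recognises only about nine base pairs, so the genome has exact sites and many near matches. Cells can tolerate VP16 there, but Tup1 silencing even one essential gene could stall growth.
- Excess Tup1 could also be tying up Cyc8 or other partners, especially from a strong promoter such as TDH3 or TEF1. That calls for lower expression or a different repression domain, such as Mxi1.

TetR's 19-base operator is much more specific, and TetR-Tup1 represses strongly while allowing normal colony growth. Fuse TetR, a linker with an SV40 nuclear localisation signal, and Tup1, under a moderate promoter such as HAC1. Put four tet operators in the reporter's promoter, and use that reporter without repressor as your baseline. Doxycycline blocks binding, so check that it restores expression. LexA with matching sites is another option.

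If you must keep Zif268, build the TetR version in parallel, because Zif268-Tup1 can stall growth even at moderate expression and going lower may not rescue it. Move the fusion under an inducible promoter and transform with it off. GAL1 is easiest if your strain grows on galactose. Select on glucose, grow up in raffinose, and spot tenfold dilutions on selective glucose and 2% galactose plates. Normal colonies on glucose that fail on galactose confirm toxicity. GAL1 is very strong, so for actual experiments try a titratable system or a weak constitutive promoter such as REV1, and see whether any level represses your reporter without slowing growth.

In the same experiment, include empty vector, Zif268 alone, and the Tup1 portion without Zif268, all from the same promoter and with the latter still targeted to the nucleus. If only the complete fusion hurts, that points to off-target recruitment. If Tup1 alone does too, dosage contributes.

Be wary of any large colony that eventually appears on the old plates, because it has probably broken the fusion or acquired a suppressor.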